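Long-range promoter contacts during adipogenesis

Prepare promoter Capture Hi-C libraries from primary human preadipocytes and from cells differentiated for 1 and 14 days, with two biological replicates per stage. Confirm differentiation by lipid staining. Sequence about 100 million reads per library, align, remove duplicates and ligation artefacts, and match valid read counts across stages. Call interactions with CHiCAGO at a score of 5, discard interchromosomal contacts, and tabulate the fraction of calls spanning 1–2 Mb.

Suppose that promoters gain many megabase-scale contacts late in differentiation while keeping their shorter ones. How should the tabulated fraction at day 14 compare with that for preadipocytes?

I picture a cell at day 14, out of the cell cycle, loaded with lipid and holding its new distant promoter contacts alongside the old ones. If it is fixed in the dish, those contacts are captured within minutes, and later waits and transfers do little to them. If it is detached first, a short delay will not undo two weeks of differentiation, but it may float or burst during centrifugation, leaving a pellet enriched in less differentiated neighbours. That would dilute the gain, though erasing it would take the loss of most differentiated cells. Nothing here suggests such a loss, and fixing in the dish before collecting nuclei largely avoids it.

Next I wonder whether the distant calls could just reflect CHiCAGO's background model. Another program would certainly give a different list and a different absolute fraction. To create or cancel a stage difference, however, the model would have to treat the stages substantially differently. It is fitted to each dataset and could absorb a uniform rise in distant background, but specific promoter contacts should still stand above that. Here the gain is real by assumption, and the filtering, threshold and valid read counts are matched, so software choice should affect its apparent size more than its direction.

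Finally, megabase contacts yield few reads, so many will be missed. That handicap applies at every stage, and with many new contacts some should cross the threshold. At fixed depth they may also draw a few reads away from shorter contacts, which would push the fraction in the same direction.

I expect the fraction of calls spanning 1–2 Mb to be higher at day 14 than in preadipocytes. The shorter contacts will make up a correspondingly smaller share, even though the cells have kept them.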